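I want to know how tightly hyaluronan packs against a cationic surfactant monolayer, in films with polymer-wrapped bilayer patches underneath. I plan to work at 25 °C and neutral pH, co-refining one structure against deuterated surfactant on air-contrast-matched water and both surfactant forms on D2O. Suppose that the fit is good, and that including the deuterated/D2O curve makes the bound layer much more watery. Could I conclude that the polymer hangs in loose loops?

Best answer: Not yet, because your result would depend on an equality that you never tested. Fitted quantities compensate for a wrongly imposed one, often with excellent residuals. Molecular energy models given the wrong fixed energies for single atoms can score well while turning unsampled barriers into dips, probably because their fitted interactions lack a deep binding well.

You are imposing equal patch coverage. If the deuterated/D2O film has fewer patches, the model contains polymer that the sample lacks. Replacing bound polymer with water is one way to cancel the surplus, and would look just like loose loops.

Coverage beneath polyelectrolyte/surfactant monolayers can depend on isotopic composition, even when two contrasts agree. For polyethylene imine/dodecyl sulfate, roughly 40% can drop below detection with deuterated surfactant on D2O, for unproven reasons. Whether hyaluronan behaves similarly needs checking.

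Simulate each contrast across coverages starting at zero. Refit with the chains, headgroups and bound layer still shared, but give each contrast its own fractions of underlying surfactant and attached polymer, with zero permitted. If the fit clearly improves and the bound layer becomes denser again, drop the claim about loops. If its water content barely moves, the claim has passed this check.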